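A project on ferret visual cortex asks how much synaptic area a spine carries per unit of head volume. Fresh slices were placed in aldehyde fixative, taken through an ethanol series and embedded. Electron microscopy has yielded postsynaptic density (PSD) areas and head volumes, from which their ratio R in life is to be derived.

Suppose processing divides head widths by S and PSD widths by P. Areas scale quadratically and volumes cubically, so

R(native) = R(measured) × P²/S³.

Setting P = S is unsafe, because immersion fixation with dehydration can contract heads yet spare PSDs. Begin with S = 1.22, S³ ≈ 1.81 and P = 1, which means dividing the measured ratio by 1.81.

These are tentative mouse values, and the wider evidence conflicts. Determine S and P independently by comparing your fixed slices with high-pressure-frozen slices from the same ferrets.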